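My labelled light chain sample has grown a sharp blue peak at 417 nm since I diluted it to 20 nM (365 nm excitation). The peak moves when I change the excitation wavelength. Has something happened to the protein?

Your protein is almost certainly fine. That's the Raman scatter of water, which sits about 3,400 cm⁻¹ from the excitation and so lands at 417 nm when you excite at 365 nm. It follows the excitation wavelength, whereas fluorescence generally stays put. It was always there, but at 20 nM your label no longer swamps it.

Run buffer alone in the same cuvette with identical settings, and you should see the same peak. Subtract that blank before calculating intensities or ratios. If it overlaps your emission, exciting at 350 nm moves it to about 397 nm, provided the dye still absorbs well there.

Low-binding tubes will help preserve your signal, since losses to surfaces matter at this concentration.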